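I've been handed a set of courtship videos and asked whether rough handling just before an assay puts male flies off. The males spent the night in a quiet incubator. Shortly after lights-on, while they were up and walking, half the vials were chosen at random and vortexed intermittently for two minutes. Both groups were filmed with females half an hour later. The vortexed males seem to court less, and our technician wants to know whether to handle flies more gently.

Shaken males and reduced courtship make me wonder about the schedule. That matters when shaking is used to remove sleep: a normal 12-hour night of it barely changes morning courtship, while a later or 16-hour window does. To blame sleep in that setting, I would need equal total shaking in a shorter window with the same finish.

But these males had a quiet night and were shaken for two minutes while already awake. There is no prolonged sleep loss here, and the physical disturbance is exactly what I've been asked about. The unshaken males filmed alongside them are the right control.

I'll hide the labels and score the fraction of time each male spends courting. Since treatment was assigned by vial, I'll average within vials and report the group difference with a confidence interval. I'll also score walking to see whether any drop comes with general sluggishness. If the difference holds, I'll report that this handling lowers courtship half an hour later and recommend gentler transfers.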